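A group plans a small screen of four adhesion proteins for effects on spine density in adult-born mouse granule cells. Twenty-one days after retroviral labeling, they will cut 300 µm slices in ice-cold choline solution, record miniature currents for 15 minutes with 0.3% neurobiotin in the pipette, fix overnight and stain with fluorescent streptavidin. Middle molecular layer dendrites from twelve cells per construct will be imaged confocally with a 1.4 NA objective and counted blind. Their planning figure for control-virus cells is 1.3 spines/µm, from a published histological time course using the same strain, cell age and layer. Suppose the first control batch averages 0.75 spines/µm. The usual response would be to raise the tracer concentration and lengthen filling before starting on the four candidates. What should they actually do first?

More tracer helps only if we are missing spines because they are faint. That is possible, but 0.3% neurobiotin for 15 minutes is ordinarily ample for a small granule cell, and we have no report of dim dendrites. A 1.4 NA objective should do about as well as conventional light microscopy can, and strain, cell age and layer all match, so none of these readily explains a shortfall of about 40%.

What does not match is the preparation. A histological time course presumably counted cells fixed in the intact brain, whereas ours have been chilled, sliced, incubated, dialyzed through a pipette and fixed by immersion. Chilling can make spines retract, although rewarming can restore them or even overshoot, so we cannot assume that slicing explains the deficit. Recording and pipette withdrawal may also injure these immature cells, and the cells we manage to patch may be an unrepresentative sample at an age when spines are increasing rapidly. We therefore don't know that 1.3 spines/µm applies to our material. If recording is responsible, longer filling could make matters worse.

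Could we just accept a lower baseline, since every construct gets the same treatment? That is risky with adhesion proteins, which might change how well spines withstand handling and so appear to change their original density.

We should first count spines using the retroviral label, assuming the usual fluorescent reporter, in perfusion-fixed control animals at 21 days and in unpatched cells from our slices, with identical staining and blind counting. If both approach 1.3, we suspect patching, cell selection or filling. If only the slices are low, we suspect slice preparation or fixation. If both are near 0.75, we revise the planning figure. We can be fairly confident that this comparison should precede any change to the fill, though the cause remains open.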